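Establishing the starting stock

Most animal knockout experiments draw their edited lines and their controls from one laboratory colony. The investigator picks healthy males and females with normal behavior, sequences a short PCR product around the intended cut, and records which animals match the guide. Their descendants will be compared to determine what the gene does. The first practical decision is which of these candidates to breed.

For an autosomal gene, admit only founders shown to have two intact copies. A colony may already harbor a recessive deletion that removes a primer site. Heterozygotes then behave normally and yield wild-type sequence, yet can produce controls that are effectively knockouts.

Supplement sequencing with a locally validated quantitative PCR assay, normalized to a single-copy autosomal locus. Intact animals score about 1 and carriers about 0.5. Record repeated target failure with a working DNA control as a possible homozygous deletion. Test everyone even if no reactions fail, since rare alleles reside mostly in carriers.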